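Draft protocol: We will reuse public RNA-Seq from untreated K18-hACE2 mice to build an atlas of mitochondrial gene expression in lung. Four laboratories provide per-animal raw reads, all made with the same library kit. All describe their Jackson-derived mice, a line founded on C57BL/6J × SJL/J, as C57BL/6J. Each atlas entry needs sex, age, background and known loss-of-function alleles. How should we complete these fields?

Comments: Incompatible library chemistry, the common worry when merging datasets, is avoided by the shared kit. The weak point is that the only genetic information is a single name attached to stock of mixed descent. Colonies can keep or lose different founder alleles, and all go on reporting that name in good faith.

Copying it here would assign everyone the C57BL/6J deletion in Nnt, although SJL/J has a working copy. The atlas could then list carriers as deficient and conceal a genetic difference between laboratories.

Jackson origin does not establish the deletion in K18-hACE2. Intact Nnt, probably left over from the founding cross, can run through a whole cohort or linger in a few backcrossed animals. Determine each entry from its raw reads, since gene totals also count the deleted allele's transcript.

1. Take exons 2 and 9 from a full-length Nnt transcript, confirming that the latter falls inside the deletion.
2. Count exact 31-base matches with BBDuk, scoring each pair once.
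3. Call a carrier when both exons are clearly supported, and homozygous deletion when only exon 2 is, subject to the next step.
4. Multiply the exon 2 count by the exon 9 to exon 2 ratio in comparable carriers, then halve it. Accept a zero only if this comfortably exceeds five. Otherwise enter "unknown".
5. Store genotype separately from reported background, and flag where it coincides with laboratory.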